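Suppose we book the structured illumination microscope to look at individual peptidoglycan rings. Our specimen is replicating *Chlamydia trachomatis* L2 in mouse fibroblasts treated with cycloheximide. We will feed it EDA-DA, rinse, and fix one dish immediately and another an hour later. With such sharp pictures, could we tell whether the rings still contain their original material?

No, because reused label looks just like original label at any resolution. Inhibit MreB, and those rings lose their signal within the hour. Withdraw the drug, and they regain it without more probe, even amid excess unlabeled D-Ala-D-Ala.

So prepare more dishes. Chase some for an hour in 125 µM MP265 and others without it, comparing total signal per inclusion. Let additional treated dishes recover in plain medium for 30 and 60 minutes to expose reusable label. Whether the drug uncovers ordinary turnover or starts the destruction remains unsettled. Call what you measure loss under MreB inhibition.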